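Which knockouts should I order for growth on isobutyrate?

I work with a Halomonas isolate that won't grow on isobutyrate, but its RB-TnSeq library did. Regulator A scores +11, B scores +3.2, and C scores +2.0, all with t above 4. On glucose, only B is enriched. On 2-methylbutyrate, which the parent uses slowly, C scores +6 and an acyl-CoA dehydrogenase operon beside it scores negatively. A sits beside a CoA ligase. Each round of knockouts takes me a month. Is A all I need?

Order in-frame deletions for A, C, and A plus C now.

A's score measures log2 enrichment relative to a typical mutant, and your typical mutant was sitting still. A strain can win that contest while growing too poorly to be useful. Each cell also has just one insertion, so the table contains no information from double mutants.

C is your best partner. It clears the cutoffs of fitness above 1 and t above 4, becomes strong on a related acid, and offers no benefit on glucose. Its positive score beside a negatively scoring operon suggests it represses those genes. A could thus control activation while C controls oxidation. Defer B, whose advantage looks general.

Finish the double even if deleting C does nothing. Extra oxidation enzymes would accomplish little while activation remained off.

Then run replicated curves of all three and the parent on both acids, comparing lag, rate, and final density and checking for trade-offs. This strategy has little testing behind it and assumes the enzymes are present. If A alone does equally well, keep it.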